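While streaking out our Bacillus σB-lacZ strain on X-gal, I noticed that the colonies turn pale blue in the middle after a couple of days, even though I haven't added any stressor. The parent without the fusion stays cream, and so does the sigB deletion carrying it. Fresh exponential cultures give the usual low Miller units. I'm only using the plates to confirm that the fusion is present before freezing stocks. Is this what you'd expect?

Yes, that is just what you'd expect. Cells in the middle of an older colony run short of nutrients and enter stationary phase, which activates σB through the energy-stress pathway without any added stressor. The blue product is also insoluble and accumulates, so even modest expression becomes visible over a couple of days.

Your controls support that reading. The cream parent shows that the color comes from the fusion, the cream sigB deletion shows that it depends on σB, and the low Miller units show that the reporter is properly quiet during growth.

Go ahead and freeze it. Pick a well-isolated colony with the typical blue center, grow it in LB with the appropriate antibiotic to mid or late exponential phase, add glycerol to 15 to 20%, and store it at −80 °C. Make a backup vial as well as a working one. If the plate has been sitting around for a while, restreak first, and keep it out of the fridge, since B. subtilis vegetative cells survive poorly there.

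Since the sigB deletion stays cream with or without the fusion, use the antibiotic marker or PCR to confirm that stock if you are freezing it too. A photo of the three strains side by side at two days makes a handy reference when you revive them.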